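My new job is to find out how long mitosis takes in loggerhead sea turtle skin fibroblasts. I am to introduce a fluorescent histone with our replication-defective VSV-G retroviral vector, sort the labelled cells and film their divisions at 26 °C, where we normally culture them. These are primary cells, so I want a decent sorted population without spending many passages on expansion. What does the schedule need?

Everything downstream rests on how many cells receive the histone gene. My reflex would be to add vector and put the plate back where it came from, but loggerhead fibroblasts transduce badly at 26 °C. I would have little to sort and might blame the construct. At 37 °C I can expect something like one cell in three. That is already established for these cells, so I needn't spend a passage comparing incubators.

I'll book a 37 °C incubator in the biosafety level 2 room. Adding vector at five in the afternoon and replacing the medium at nine gives 16 hours, comfortably inside the 12–20-hour window. The plate then goes straight back to 26 °C.

Since division is what I am measuring, I can't take recovery from the heat for granted. I'll carry two sets of wells without vector, warming only one, and compare their growth afterwards.

So the cells get one warm night. Once the label is visible and the warmed controls are dividing normally, I'll sort, replate and film at 26 °C.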